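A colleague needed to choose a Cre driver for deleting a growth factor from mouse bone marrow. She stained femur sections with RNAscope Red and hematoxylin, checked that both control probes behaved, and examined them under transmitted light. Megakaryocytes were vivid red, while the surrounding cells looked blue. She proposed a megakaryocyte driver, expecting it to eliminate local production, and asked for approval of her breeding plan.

The breeding should wait, because the plan assumes that the blue cells are negative. Megakaryocytes display signal across abundant cytoplasm, whereas their small neighbors can hide dots among dark, packed nuclei. If those neighbors also express the gene, the deletion will leave sources intact, and a normal phenotype could be badly misread.

Her current slides can address this, since the red reaction product is fluorescent. She should photograph each field in brightfield and again with a TRITC/Cy3 cube, then count fluorescent dots within the brightfield cell outlines. The negative-probe slide, imaged identically, supplies thresholds that fewer than 1% of its cells exceed. Diffuse glow and objects that also shine green should be discounted.

The revised proposal should give percent positive and signal strength separately for megakaryocytes and other cells, and show that modest threshold changes leave the answer intact. How much brightfield misses for her transcript is unknown until she compares the two views. If many small cells prove positive, she needs lineage markers to identify them and probably a broader driver.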